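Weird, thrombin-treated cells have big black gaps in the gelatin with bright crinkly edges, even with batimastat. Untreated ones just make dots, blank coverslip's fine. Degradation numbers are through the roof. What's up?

Your cells are most likely tearing the gelatin. Thrombin drives strong Rho-dependent contraction, which can pull the film off the glass and bunch it into bright, crinkly rims. Proteolysis removes fluorescence without piling it up at the edges, and batimastat wouldn't stop pulling. Your script counts the bare glass as degradation, so don't use those numbers.

To confirm, run thrombin with and without 10 µM Y-27632 or 20 µM blebbistatin, added 30 minutes beforehand. The gaps should largely disappear. Include a cell-free coverslip with thrombin if your blank didn't have it, since thrombin is a serine protease that batimastat won't inhibit, although direct digestion fits those edges poorly. A short time-lapse showing the film retracting with the cells would settle it.

For the next run, anchor the film better in all conditions with acid-washed glass, fresh poly-L-lysine and a thin gelatin coat crosslinked in fresh 0.5% glutaraldehyde for 15 minutes. Seed more sparsely so that cells can't pull as a sheet, and reduce the thrombin dose or exposure time. If it still rips, use aminosilane-treated glass activated with glutaraldehyde. Keep the contractility inhibitors as diagnostic controls, because they can alter invadopodia too.

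You may be able to salvage this set by scoring only dots under cells on intact film, checking that batimastat suppresses them. Outline tears and folds blind to treatment, leave them out of both the background estimate and the mask, and count nuclei only in the remaining area. Treat that as provisional, because it excludes the most contractile cells, and report the torn area and fraction of cells excluded per condition. If you can't separate tears from digestion, report that condition as unquantifiable.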